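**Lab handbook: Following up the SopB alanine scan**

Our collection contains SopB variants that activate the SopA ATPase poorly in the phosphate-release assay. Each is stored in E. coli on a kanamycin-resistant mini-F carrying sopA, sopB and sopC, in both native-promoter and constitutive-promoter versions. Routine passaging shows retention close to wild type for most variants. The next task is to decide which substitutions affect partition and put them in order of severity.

Both versions express the partition genes on the same plasmid as sopC. This arrangement can conceal substantial defects, and changing the promoter does little to expose them. Supplying the proteins from another plasmid can turn barely visible effects into increases in loss of hundreds-fold.

1. **Build a test plasmid that retains sopC but lacks sopA and sopB.** Separating genes from centromere is the essential change. Remove any killing system, which would eliminate the plasmid-free cells you need to count.

2. **Clone each whole sopAB operon into a compatible low-copy vector.** Start with pSC101, a lac promoter, a host without Lac repressor and minimal glycerol medium, a combination suited to mini-F.

3. **Run wild type and empty vector first.** They define the assay window. Adjust expression until wild type stabilizes fully, because near-native levels can stabilize poorly and compress mutant effects.

4. **Passage while selecting only for the supply vector.** This leaves the test plasmid free to be lost. From its carrier fraction F over n generations, calculate L = 1 − (Fₙ/F₀)^(1/n). Sample unstable strains early, as 5% loss halves F in about fourteen generations.

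5. **Rank by L(mutant)/L(wild type).** Show the partition-free rate, since it is the ceiling, and plot loss against wild-type activity divided by mutant activity.

6. **Exclude other causes of loss.** Confirm comparable protein levels and copy numbers, and intact DNA binding, SopA binding and self-association. Fluorescent labelling offers an independent check, because fewer, brighter foci at unchanged copy number indicate clustering.

7. **Report the native-locus rates too.** They show what the natural system tolerates. The two-plasmid assay bypasses autoregulation and does not estimate natural loss, and neither layout establishes a minimum activity in cells.

The amplification is known from only a few mini-F alleles and may reflect protein loading or dose. Include a known weakened allele to check it in your hands.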